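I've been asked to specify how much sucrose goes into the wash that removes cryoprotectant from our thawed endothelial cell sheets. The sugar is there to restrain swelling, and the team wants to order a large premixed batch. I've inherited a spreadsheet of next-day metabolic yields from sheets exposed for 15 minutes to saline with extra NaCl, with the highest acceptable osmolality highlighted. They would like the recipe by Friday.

These yields came from shrinking cells with salt, so they describe tolerance in salt. Sucrose at the same nominal osmolality can do more damage to attached endothelium, which means that copying the highlighted value could give us a harmful wash.

Before ordering, I'll run sucrose and NaCl in parallel at osmometer-matched strengths and compare 24-hour yields against isotonic controls. I'll cap the wash where both still preserve yield, then try the full removal procedure. Published experience is mixed, so I must find out whether our sheets show any gap.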